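A bee researcher would naturally assume that odours are best tested at the strength used in training. Yet honeybees taught a blend may extend their proboscis equally to every component, revealing unequal learning only at about tenfold below the weakest training concentration. A strong odour probably triggers even a poor memory. Making a response easy to obtain can erase real differences.

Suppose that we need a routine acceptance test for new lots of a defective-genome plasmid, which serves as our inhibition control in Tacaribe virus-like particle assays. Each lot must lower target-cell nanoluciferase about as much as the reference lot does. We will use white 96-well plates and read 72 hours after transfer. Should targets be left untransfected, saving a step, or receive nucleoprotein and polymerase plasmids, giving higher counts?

The second option makes the response easy to obtain, so unequal inputs may look alike. Helpers correspond to the concentrated odour, and light output to the bee's reflex. The resemblance is in the pattern only, since helpers probably act by relieving competition between genomes. They largely conceal interference even when packaging of the minigenome has fallen. Both the reference and a useless lot would seem to do little, and the useless one could pass as equivalent.

Choose untransfected targets, provided that they are bright enough, just as a diluted odour must remain detectable.

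1. Run producers with the new lot, with the reference lot and with neither, plus a control lacking polymerase.
2. At 72 hours, transfer supernatants to cells given no plasmids.
3. Require the uninhibited signal to exceed the no-polymerase background clearly, and to fall when supernatant is diluted.
4. Divide each lot's signal by the uninhibited signal. Accept the new lot only if both ratios are clearly below one and agree within normal run-to-run variation.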